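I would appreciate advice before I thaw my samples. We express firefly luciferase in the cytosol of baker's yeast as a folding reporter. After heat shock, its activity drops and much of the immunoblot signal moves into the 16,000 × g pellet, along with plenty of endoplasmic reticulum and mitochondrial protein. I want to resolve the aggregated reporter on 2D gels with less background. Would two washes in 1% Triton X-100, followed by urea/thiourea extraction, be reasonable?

Washing with non-ionic detergent is the normal way to lower that background, although it can backfire for misfolded, disulfide-linked proteins that span a membrane. Those can gather into bigger masses that withstand even reducing focusing buffer. Your luciferase is cytosolic and has no membrane anchor, so go ahead with the Triton.

First clear unbroken cells at 800 × g for 5 minutes, keeping the force low so that aggregates stay suspended. Collect your usual pellet and give it both detergent washes, which should remove much of the organelle material. Finish with a rinse in dilute buffer.

For each gram of yeast, try 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Rotate it on the bench for an hour, clarify at 16,000 × g for 45 minutes at 20°C, and supplement the liquid with ampholytes to 0.5%.

On your first run, boil whatever remains in 4% SDS with DTT and probe the same percentage of each fraction for luciferase. That routine check tells you how completely it dissolved.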